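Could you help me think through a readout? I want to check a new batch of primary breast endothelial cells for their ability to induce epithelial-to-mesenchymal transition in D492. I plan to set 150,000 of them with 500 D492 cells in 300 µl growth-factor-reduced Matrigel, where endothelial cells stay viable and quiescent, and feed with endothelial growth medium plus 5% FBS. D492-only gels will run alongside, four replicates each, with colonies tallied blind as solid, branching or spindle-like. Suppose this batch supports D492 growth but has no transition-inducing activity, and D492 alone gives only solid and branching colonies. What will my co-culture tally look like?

Let's start with what we physically count: multicellular structures, sorted by shape. To get a spindle-like score without induction, we need either something other than D492 making a colony, or D492 changing shape for another reason.

We have 300 endothelial cells for every D492 cell, so they are the obvious suspects. Could they form elongated clusters that we mistake for transformed colonies? Endothelial cells readily make cords on top of Matrigel, but ours are embedded, roughly 100 µm apart, and quiescent. They would have to divide or gather extensively to resemble a colony, so we expect a background of single cells. Fibroblasts contaminating a new primary batch could grow out, but that requires an impure preparation, and nothing here suggests one. An endothelial-only gel would check this cheaply.

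Next, could better growth alone give us spindle-like colonies? More colonies offer more chances to see a rare spontaneous transition, and a dense branching colony can look ragged. But D492 alone gives none in the same matrix and serum, so we have little reason to expect more than an odd ambiguous call. Growth enlarges a cohesive epithelial structure without, by itself, turning it into loose, elongated cells. With only 500 founders per gel, most colonies should also remain separate enough to classify.

So our co-culture tally should show solid and branching colonies, with zero or nearly zero spindle-like ones. Because the batch supports growth, we will probably see more and larger colonies than in the D492-only gels, and the balance may shift towards branching. The endothelial cells will remain in the background, uncounted. We should compare the spindle-like fraction of all colonies, which will be essentially zero in both arms, and read that as growth support without transition-inducing activity.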